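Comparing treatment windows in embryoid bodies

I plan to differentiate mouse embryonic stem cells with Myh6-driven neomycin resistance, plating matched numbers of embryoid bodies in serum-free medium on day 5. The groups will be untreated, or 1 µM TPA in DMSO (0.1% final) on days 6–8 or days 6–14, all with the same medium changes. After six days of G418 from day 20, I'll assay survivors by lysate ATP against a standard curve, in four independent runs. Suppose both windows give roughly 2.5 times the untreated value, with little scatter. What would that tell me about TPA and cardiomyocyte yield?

The untreated group receives no DMSO, so the solvent deserves a first look. At 0.1% it is about 14 mM, whereas its familiar use as a cardiac inducer, notably in P19 cells, involves roughly 0.5–1% during early aggregation. Here it would have to increase yield by 150% at a fifth to a tenth of that concentration, starting only on day 6. A small contribution is possible, but one that large is unlikely. Adding 0.1% DMSO to the controls would remove the question at little cost.

ATP reflects cell size and metabolism as well as number, and phorbol esters can enlarge cardiomyocytes. However, the assay falls on day 26, which is 18 or 12 days after withdrawal. Enlargement alone would require a lasting 2.5-fold rise in ATP per cell, unchanged by a fourfold difference in exposure time. More surviving cells is the likelier explanation. Six days of G418 should remove most non-myocytes, whose ATP disappears quickly after death, and the standard curve guards against a false match from assay saturation, provided the samples lie within its range.

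The equality of the windows needs more care. TPA at 1 µM is far above the nanomolar concentrations that activate protein kinase C, and sustained exposure depletes the responsive isoforms within roughly a day. The additional six days may therefore supply little additional activation. Equal yields could reflect either this desensitisation or the end of a responsive developmental stage.

The result would support the conclusion that TPA raises the yield of selectable cardiomyocytes roughly 2.5-fold, measured as ATP, and that days 6–8 are sufficient, with no net gain from continuing to day 14. The shorter treatment is the sensible choice. It would not show that later cells are unresponsive, which requires a late-only window, or distinguish increased commitment from greater proliferation or survival.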